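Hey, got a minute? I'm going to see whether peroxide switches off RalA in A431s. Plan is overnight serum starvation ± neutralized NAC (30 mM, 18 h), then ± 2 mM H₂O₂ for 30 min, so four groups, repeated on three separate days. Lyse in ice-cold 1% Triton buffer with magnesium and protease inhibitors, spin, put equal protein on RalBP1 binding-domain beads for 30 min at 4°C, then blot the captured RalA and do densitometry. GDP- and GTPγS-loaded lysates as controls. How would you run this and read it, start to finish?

RalBP1 captures RalA-GTP, so a weaker band after peroxide means less active RalA. What could undo that is GTP hydrolysis after lysis, but with cold buffer, a short binding step and all four groups handled together, the loss should be small and shared.

Starve with or without NAC, then rinse every dish so leftover NAC doesn't consume peroxide in the medium. Treat with freshly diluted peroxide, rinse cold, lyse and spin. Match protein, save some input and go straight onto beads. Load the control aliquots with GDP or GTPγS in excess EDTA, then restore magnesium before their pull-downs. Wash three times in cold magnesium buffer, elute and blot alongside the inputs. Using unsaturated bands, divide captured by total RalA, and compare each peroxide group with its own no-peroxide partner within each day.

With GTPγS strong and GDP faint, the straightforward reading holds. A consistent drop means peroxide lowers RalA activity, a smaller drop with NAC supports an oxidative cause, and an unchanged or stronger band means no switch-off at this dose and time.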